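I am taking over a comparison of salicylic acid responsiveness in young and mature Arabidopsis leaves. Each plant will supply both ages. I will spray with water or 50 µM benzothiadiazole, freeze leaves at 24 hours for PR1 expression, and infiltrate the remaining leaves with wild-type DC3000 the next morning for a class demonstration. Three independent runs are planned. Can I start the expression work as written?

Variation between plants is the obvious worry, but taking both ages from each plant handles that.

More interesting is the presence of an agent that can alter the response I want. Anything like that can flatten a comparison, provided it reaches the tissue before the reading is fixed. Wild-type DC3000 can grow equally in young and mature leaves that a coronatine-deficient mutant tells apart, probably because coronatine damps salicylic acid defenses. Reports conflict, so a resistance claim based on growth would need checking with both strains.

My samples, though, will be in the freezer before any bacteria arrive. No bacterial coronatine can reach them, and their transcripts cannot reflect a later infection.

I will start as written, normalize PR1 to a stable reference transcript, and compare induction over the water control between ages across the three runs.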